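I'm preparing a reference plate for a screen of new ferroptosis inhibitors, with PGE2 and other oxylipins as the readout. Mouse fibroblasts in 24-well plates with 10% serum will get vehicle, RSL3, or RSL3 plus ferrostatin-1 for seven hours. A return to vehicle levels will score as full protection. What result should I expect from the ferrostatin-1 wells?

Your score treats a compound's net effect as its effect on one pathway. Whenever a neighbouring process also responds, the two become inseparable in that number. Lake ecologists encounter this with BES, which inhibits methanogenic microbes but can boost methane from other sources, so that subtraction undercounts its targets.

Your error would run the opposite way. Ferrostatin-1 can turn down prostaglandin release in perfectly healthy fibroblasts, possibly because synthesis uses lipid peroxides. Expect low PGE2, perhaps below vehicle, but some of that apparent protection may be ordinary output lost.

Reaching the vehicle level can't show that a ferroptosis-dependent rise was blocked. Give ferrostatin-1, and later each candidate, its own wells without RSL3, and check that PGE2 there is above the quantification limit. Score rescue when RSL3's fold increase over those wells is near one and clearly below its increase over vehicle. Reserve wells for cell-free medium too. Many oxylipins rise only because dying cells stop using them up, so choose release markers that RSL3 lifts above both medium and vehicle.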